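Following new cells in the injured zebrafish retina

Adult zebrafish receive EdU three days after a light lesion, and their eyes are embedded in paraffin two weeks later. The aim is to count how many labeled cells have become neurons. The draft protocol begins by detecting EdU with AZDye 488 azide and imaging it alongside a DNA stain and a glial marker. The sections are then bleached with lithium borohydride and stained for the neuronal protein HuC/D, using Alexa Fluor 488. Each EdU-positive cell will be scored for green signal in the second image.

Reverse the order, so that HuC/D is imaged before EdU is clicked. Borohydride readily inactivates Alexa Fluor 488 on an antibody, but EdU clicked with AZDye 488 can stay bright through repeated treatments. Under the draft protocol, labeled nuclei would shine through into the HuC/D image, and nearly every new cell could be scored as a neuron, whatever it had become.

1. Stain for HuC/D, the glial marker and DNA, and acquire the first image. Vybrant DyeCycle Violet is a convenient DNA stain because it survives bleaching.
2. Apply lithium borohydride at 1 mg/mL for 15 minutes. This does not noticeably impair the later click reaction.
3. Before adding anything else, image with the settings intended for EdU and confirm that the green signal has gone. From images taken at matched settings, calculate the residual fraction as (post-bleach intensity − background) / (pre-bleach intensity − background). It should be close to zero.
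4. Click for 30 minutes in PBS containing 0.2 µM picolyl azide dye, 0.8 mM copper sulfate and 1 mg/mL ascorbic acid. Using 2–10 µM azide raises the background.
5. Wash, image EdU, align the rounds on the DNA stain, and count the labeled cells that contained HuC/D.
6. Leave the green channel to EdU from then on. Give any further marker a spectrally separate dye, and repeat the check after every bleach.
7. For any antibody added after the click, process an adjacent section without it. The proportion of EdU-positive cells that still pass the marker threshold estimates the false-positive rate.

The evidence that the clicked dye persists is qualitative and comes from mouse paraffin sections, and the mechanism is unknown. To check it in fish retina, click a spare section and image it at identical settings before and after bleaching. Test any other azide dye or bleaching chemistry in the same way.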